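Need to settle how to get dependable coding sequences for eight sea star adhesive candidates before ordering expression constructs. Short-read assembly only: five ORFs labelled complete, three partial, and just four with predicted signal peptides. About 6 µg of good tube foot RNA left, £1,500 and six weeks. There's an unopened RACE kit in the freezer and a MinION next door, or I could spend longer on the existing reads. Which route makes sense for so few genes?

I'd use the RACE kit, then amplify and sequence each whole coding region. For eight known targets, that should take three to four weeks and fit your budget.

Spend a day or two mapping reads back and checking homologues first. "Complete" only means the software found a start and a stop, so any candidate without a signal peptide may be missing its 5′ end. Look for an upstream in-frame stop. Both complete and partial ORFs can also begin too early, making a signal peptide look like a membrane helix. If Phobius shows a helix near the N-terminus, trim to the nearest methionine before it and rerun. Keep that start only if a signal peptide appears and any homologues agree, since trimming can disguise a real membrane anchor.

Check the kit's expiry and run its control, then use about 1 µg of RNA each for 5′ and 3′ RACE cDNA, keeping the rest at −80°C. Do RACE only on missing or doubtful ends, and order nested primers at the outset.

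Amplify all eight with UTR primers and a proofreading polymerase for 25 to 30 cycles, since this confirms that the assembled pieces belong together. Clone the products and send three or four clones each for whole-plasmid sequencing to help separate alleles from PCR errors. Rerun SignalP before ordering.

The MinION becomes the better choice if candidates are very long or repetitive, as adhesive proteins often are. If any remain unresolved by week three, sequence their amplicons on it, or full-length cDNA if specific PCR fails. Ask to share a run, because a new flow cell and kit would take most of your money.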